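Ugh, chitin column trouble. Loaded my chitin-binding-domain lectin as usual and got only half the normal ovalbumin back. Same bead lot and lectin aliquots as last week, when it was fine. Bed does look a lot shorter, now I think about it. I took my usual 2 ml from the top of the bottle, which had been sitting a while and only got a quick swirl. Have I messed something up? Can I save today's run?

You almost certainly just took too few beads. They settle, so 2 ml from the top was mostly liquid, which explains the short bed and low yield. Today's run is probably recoverable if you kept the flow-throughs and washes.

- Invert the bottle until evenly suspended, then promptly pipette with a cut tip. Top the bed up to its usual height and equilibrate.
- Reload the lectin flow-through, or use a fresh aliquot, since the new beads need lectin too.
- Wash out any elution buffer, reapply the ovalbumin flow-through and early washes, then elute as usual and pool with your first eluate.

If those fractions are gone, today's ovalbumin is still usable, and you can rerun for the rest. Mark the normal bed height on the column for next time.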